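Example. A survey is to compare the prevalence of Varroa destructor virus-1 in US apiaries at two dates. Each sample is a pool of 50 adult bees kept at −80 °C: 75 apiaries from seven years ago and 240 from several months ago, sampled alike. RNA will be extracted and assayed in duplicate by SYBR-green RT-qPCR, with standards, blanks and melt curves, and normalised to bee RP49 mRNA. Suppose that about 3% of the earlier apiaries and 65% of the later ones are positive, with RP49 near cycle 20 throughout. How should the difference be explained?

Let's follow a viral genome from an older apiary to the PCR plate. It sits in bee tissue, either packed in a capsid or replicating in a cell. Between collection and freezing it is exposed to nucleases, but the two sets were sampled alike. It then spends seven years at −80 °C, where enzymes and hydrolysis are almost at a standstill. Its vulnerable minutes come during any accidental thaw and before the lysis buffer reaches it.

Could those years have erased it? For storage to turn 65% into 3%, about 95% of the truly positive pools would have to fall below detection. Infected bees often carry very large loads, so we would need losses of several orders of magnitude. Yet RP49 mRNA has been through the same freezer and extraction without a capsid, and it still appears near cycle 20. Even a thousandfold loss would have moved it to about cycle 30. We also need only a short stretch of intact RNA for qPCR. Degradation might cost us a borderline positive, but it cannot plausibly create this gap.

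Once our molecule is copied into cDNA, could we mistake something else for it? SYBR green reports any double-stranded product, and deformed wing virus is a close relative. However, the blanks and melt curves guard against contamination and primer dimers, and that relative was already widespread in US bees, so cross-reacting primers should have lit up many old pools too. Sequencing a few products would confirm their identity.

We should therefore explain the difference as a real increase in VDV1 prevalence, from about 2 of 75 apiaries to about 156 of 240, consistent with rapid spread over the interval. Varroa transmission and the movement of colonies and queens are plausible routes, although this survey cannot separate them. These percentages describe apiaries with detectable virus, rather than individual infected bees.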